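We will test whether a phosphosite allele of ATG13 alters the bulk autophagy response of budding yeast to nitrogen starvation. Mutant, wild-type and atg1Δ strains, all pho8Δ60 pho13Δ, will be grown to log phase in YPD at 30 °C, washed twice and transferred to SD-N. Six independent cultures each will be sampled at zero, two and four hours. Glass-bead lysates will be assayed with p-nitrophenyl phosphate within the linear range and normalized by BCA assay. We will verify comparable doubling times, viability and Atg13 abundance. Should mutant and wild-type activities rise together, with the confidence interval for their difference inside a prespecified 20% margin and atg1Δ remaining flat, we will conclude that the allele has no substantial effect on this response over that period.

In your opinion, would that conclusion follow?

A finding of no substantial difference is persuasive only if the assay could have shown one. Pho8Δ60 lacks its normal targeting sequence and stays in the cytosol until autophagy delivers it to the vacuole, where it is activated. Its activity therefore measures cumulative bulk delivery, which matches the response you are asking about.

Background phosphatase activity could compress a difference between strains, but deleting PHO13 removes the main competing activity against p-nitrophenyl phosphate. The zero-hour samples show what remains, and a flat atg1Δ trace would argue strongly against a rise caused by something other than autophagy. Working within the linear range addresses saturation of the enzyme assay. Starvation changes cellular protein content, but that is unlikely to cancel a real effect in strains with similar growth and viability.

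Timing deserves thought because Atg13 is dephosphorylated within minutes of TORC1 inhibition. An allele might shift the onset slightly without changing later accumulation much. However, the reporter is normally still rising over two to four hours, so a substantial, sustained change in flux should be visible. Could growth dilute the activated enzyme enough to hide a difference? It can in rapidly dividing YPD cultures, so matching zero-hour values would not exclude constitutive autophagy. Your claim, however, concerns cells in SD-N, where division largely stops and the signal accumulates.

Pursuing the fed-cell question would mean arresting division in another set of cultures, eighteen at your replication, with hours of further sampling and controls for stress from the arrest. Neither outcome would change this decision, because the starvation response is measured directly, under conditions that already limit dilution. Your growth, viability and Atg13 checks cover the main strain differences that could confound it, and noisy data would widen the confidence interval beyond the margin rather than pass as similarity.

Yes, I would go ahead as planned. Those results would support no substantial effect on bulk autophagy over four hours of nitrogen starvation, within your 20% margin.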